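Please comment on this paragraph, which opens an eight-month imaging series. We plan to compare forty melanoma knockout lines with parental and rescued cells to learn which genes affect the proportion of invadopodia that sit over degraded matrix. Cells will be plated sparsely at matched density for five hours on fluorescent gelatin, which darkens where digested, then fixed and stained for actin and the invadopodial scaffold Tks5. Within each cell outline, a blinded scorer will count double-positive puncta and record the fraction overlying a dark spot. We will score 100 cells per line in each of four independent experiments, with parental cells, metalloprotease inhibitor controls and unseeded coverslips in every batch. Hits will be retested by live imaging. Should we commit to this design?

The quantity sought is the proportion of invadopodia lying over degraded matrix, and the assay scores that directly. The issue is whether a knockout could bring along another difference that falsifies the score.

Altered growth could change crowding and allow neighbours to digest the gelatin beneath a cell. Sparse plating at matched density for only five hours leaves little room for that. Altered cell size or invadopodium number would distort total degraded area, but a fraction calculated within each cell is much less sensitive to either. A line making no double-positive puncta would have an undefined fraction, which the recorded counts would make obvious.

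Timing is the more serious candidate. Dark spots accumulate, whereas puncta are seen only at fixation. A line that attaches late, moves quickly or turns over its invadopodia rapidly could have fewer puncta over holes despite normal protease activity. Conversely, extensive digestion could put new puncta over old holes. These possibilities would undermine a claim that a gene controls proteolysis at individual invadopodia. The paragraph makes no such claim, however. Each is a real way for a gene to change the stated proportion, and live imaging of the hits is already the appropriate means of telling them apart.

Technical differences could also reach the score over eight months. Coating defects can mimic digestion, but unseeded coverslips reveal them, and inhibitor controls show whether darkening depends on metalloproteases. Parental cells in every batch provide a reference against drift in gelatin and staining. Blinding protects the judgement of overlap, while rescue addresses clonal peculiarities and off-target editing.

Finally, forty comparisons could yield a chance hit, and subtle effects may be missed. Four independent experiments, rescued lines and a retest are a reasonable basis for a screen of this size, and 100 cells should give a stable estimate within each experiment.

None of these candidates leaves a gap between the question and the measurement that the plan fails to cover. Confidence in the design is high, and the series should proceed as written.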